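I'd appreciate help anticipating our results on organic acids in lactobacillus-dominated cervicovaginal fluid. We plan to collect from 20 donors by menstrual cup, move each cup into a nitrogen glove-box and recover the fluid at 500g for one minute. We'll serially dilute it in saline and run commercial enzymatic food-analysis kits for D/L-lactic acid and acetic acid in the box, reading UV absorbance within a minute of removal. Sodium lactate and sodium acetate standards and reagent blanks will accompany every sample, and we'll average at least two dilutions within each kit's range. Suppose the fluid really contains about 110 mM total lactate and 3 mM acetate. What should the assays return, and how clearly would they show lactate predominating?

Let's start with what these kits were built for: wine, juice, yoghurt and similar acidic, complex materials. They need a reasonably clear sample, too little acid to overwhelm the reagent buffer, and no significant competing reaction involving NADH. Our fluid brings mucus, cells and proteins, so we should see how much reaches the cuvette.

For lactate, 110 mM is about 10 g/L. We'll dilute roughly 50- to 200-fold, and the reagents typically add another 20-fold or so. That leaves the native acidity, turbidity and any inhibitors negligible. Because these are endpoint assays, mild inhibition would also mainly delay the result. We do need to measure both D- and L-lactate and add them.

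Acetate is the more demanding case, since 3 mM is only about 0.18 g/L. With a typical 30-fold dilution into reagents, a fivefold sample dilution gives a signal of roughly 0.1 absorbance units, whereas a hundredfold dilution gives only about 0.006. Our requirement to stay within each kit's range therefore steers us to about two- to fivefold for acetate. More mucus comes along, but the usual reading before adding the starting enzyme subtracts steady background, and agreement between dilutions checks for interference. An error of a millimolar or so would affect the acetate figure, but hiding enough acetate to rival lactate would require missing about 97% of it. Nothing in this fluid makes that likely.

We should therefore get close to 110 mM total lactate and about 3 mM acetate, with acetate proportionally less precise. The kits count the acid and its anion together, so sodium salts are appropriate standards. Lactate will predominate clearly, at about 37 to 1, or 97% of the two acids combined on a molar basis. Even if acetate read twice its true value, we would still see about 18 to 1.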